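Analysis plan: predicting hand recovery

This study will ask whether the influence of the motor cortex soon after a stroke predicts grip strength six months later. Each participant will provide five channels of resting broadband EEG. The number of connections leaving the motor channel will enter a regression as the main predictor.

Because coupling may be nonlinear, we will count nonzero scores from partial mutual information on mixed embedding, using nearest-neighbour estimation and 5 lags, extended for longer delays. Surrogate-tested partial directed coherence will serve as a comparison, since two quadratic links from one driver give it many false connections in a simulated five-channel network.

Findings are inconsistent between laboratories, so we will check both methods on about 100 EEG-matched simulations with quadratic links, plus linear controls. If both fail, or coupling is nonlinear and band-limited, we will declare connectivity unresolved. Otherwise, the regression will use the passing method's counts.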